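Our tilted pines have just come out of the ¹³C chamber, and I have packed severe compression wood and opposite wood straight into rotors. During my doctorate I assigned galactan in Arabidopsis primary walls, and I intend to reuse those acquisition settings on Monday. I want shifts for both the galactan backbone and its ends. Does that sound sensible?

I would change Monday's experiment. Unlike your Arabidopsis polymer, this galactan is comparatively rigid and disordered straight from the stem. Selecting mobile components will disappoint, and even cross-polarisation INADEQUATE gives only partial assignments.

Run both rotors identically using cross-polarisation proton-driven spin diffusion, mixing for 30 ms to favour correlations inside each residue. Pull the C4 rows at 78.5 ppm for the backbone and 69.5 ppm for the ends. For each, compute compression − k × opposite, starting with k matched to cellulose at 89 ppm. Read your shifts from peaks that hold position as you adjust k.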